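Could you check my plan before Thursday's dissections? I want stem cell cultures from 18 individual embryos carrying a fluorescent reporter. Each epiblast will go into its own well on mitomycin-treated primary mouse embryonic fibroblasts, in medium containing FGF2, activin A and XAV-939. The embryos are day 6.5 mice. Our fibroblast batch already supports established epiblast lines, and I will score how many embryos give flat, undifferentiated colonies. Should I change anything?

Such colonies arise when the feeder and medium together keep an embryo's pluripotent cells dividing without differentiating. That partnership usually fails for chicken blastoderm on primary mouse embryonic fibroblasts in FGF2 with WNT inhibitors, where the STO fibroblast line is the better feeder. Your embryos are mice, however, and primary fibroblasts are a standard support for mouse epiblast stem cells. Go ahead as planned. Plate the feeders on Wednesday, feed daily, passage as small clumps, and divide the number of embryos giving undifferentiated colonies by the number seeded.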